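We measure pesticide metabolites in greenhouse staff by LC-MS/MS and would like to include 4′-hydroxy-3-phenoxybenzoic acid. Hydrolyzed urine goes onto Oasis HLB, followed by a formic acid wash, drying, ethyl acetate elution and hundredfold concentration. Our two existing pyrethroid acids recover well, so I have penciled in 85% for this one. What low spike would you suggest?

Each peak you record reflects the fraction of analyte that survives extraction, multiplied by the fraction of signal that survives ionization in urine extract. For this metabolite on HLB, assume the first is about a tenth. It carries a phenol group, and pyrethroid acids without one are poor guides. Bond Elut Plexa may recover nearly all of it, although these expectations have a narrow basis and need checking.

1. On both sorbents, process pooled urine as blanks, triplicates spiked before loading and triplicates spiked after elution.
2. Divide the mean before-loading area by the mean after-elution area to obtain recovery. Use a labeled analog if the blanks contain the metabolite.
3. Choose the sorbent across your full panel, since Plexa can lose polar neutrals such as 5-hydroxy-imidacloprid. Favor analytes needing the most sensitivity, and give poorly recovered ones their own labeled standards.
4. Calculate the matrix factor as after-elution area divided by solvent standard area, in dilute and concentrated urines. At your enrichment, suppression may remove nine tenths of the signal.
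5. Estimate the low spike as the lowest quantifiable solvent concentration / (100 × fractional recovery × matrix factor), and confirm precision there.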